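An activity trace that curves upwards is typical of some enzymes refolded with a chaperone, a protein that assists folding. The chaperone keeps recapturing subunits before they can join into working enzyme. Read only the start of the trace, and much of the recoverable protein seems lost. Whenever a signal awaits a slow intermediate step, early readings understate what a sample can do.

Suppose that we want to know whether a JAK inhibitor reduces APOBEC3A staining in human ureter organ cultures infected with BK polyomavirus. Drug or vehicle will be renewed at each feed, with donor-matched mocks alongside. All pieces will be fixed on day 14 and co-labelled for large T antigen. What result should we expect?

The comparison assumes that the untreated response has arrived by the stopping time. If it is still pending, there is nothing to inhibit. Match the logic as follows:

- **Present early:** unassembled subunits there, viral antigen here.
- **Slow step:** assembly there, progression to cell damage here.
- **Premature reading:** the initial slope there, day 14 sections here.

Expect little APOBEC3A in either arm, even if infection is extensive. An effective drug could thus be dismissed as useless.

The analogy cannot supply the right date. It is a particular fact of intact urothelium that APOBEC3 becomes widespread at the cytopathic stage, largely in virus-negative cells bordering those being extruded. Late interferon signalling probably drives the APOBEC3A component, so the inhibitor should reduce it then. Move every arm to about day 21, and use an APOBEC3A-specific antibody. Verify extrusion and induction in the infected vehicle pieces, then compare the cells surrounding extrusion sites across several levels.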